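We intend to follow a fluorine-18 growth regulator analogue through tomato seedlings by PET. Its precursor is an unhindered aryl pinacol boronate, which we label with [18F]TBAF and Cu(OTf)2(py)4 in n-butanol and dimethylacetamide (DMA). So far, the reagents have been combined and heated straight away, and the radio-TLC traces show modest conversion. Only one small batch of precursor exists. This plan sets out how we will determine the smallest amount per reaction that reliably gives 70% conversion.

The order of addition will be settled before any loading curve is measured. Stirring fluoride with copper before the boronate enters can roughly double conversion at low loading, so a curve built on our present procedure could overstate how much precursor we need.

**Reactions.** We will dissolve 7 µmol of boronate (mg = µmol × molecular weight / 1000) in 300 µL DMA and, separately, equimolar copper complex (about 4.9 mg) in 100 µL DMA. Fluoride will be dried with 0.75 µmol tetrabutylammonium bicarbonate and dissolved in 200 µL n-butanol. It will receive the copper solution alone and be stirred for 5 minutes at room temperature. We will then add the boronate, stir at 110 °C for 10 minutes, cool, and quench with 1 mL water.

**Primary comparison.** Replicate reactions will be compared with otherwise identical ones combined all at once. We will report the mean and spread of radio-TLC conversion for each order. This check is necessary because support for the pre-stir is limited to one substrate, and its duration has not been optimized.

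**Minimum loading.** With the pre-stir in place, boronate and copper will be reduced together. The lowest amount that stays above 70% across replicates will be adopted. The n-butanol:DMA ratio will remain 1:2 by volume, since conversion drops when alcohol is scarce. Copper will remain equimolar, because an excess offers little and burdens purification.

**Heating time.** We will examine times from 10 to 15 minutes and select the one that maximizes conversion × 2^(−t/109.7), with t in minutes, to allow for decay.

**Acceptance.** Identity will be confirmed by HPLC co-injection with the nonradioactive reference. An authentic standard of the protodeboronated arene must also resolve from the product, since that impurity may elute nearby and bind the same plant target.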